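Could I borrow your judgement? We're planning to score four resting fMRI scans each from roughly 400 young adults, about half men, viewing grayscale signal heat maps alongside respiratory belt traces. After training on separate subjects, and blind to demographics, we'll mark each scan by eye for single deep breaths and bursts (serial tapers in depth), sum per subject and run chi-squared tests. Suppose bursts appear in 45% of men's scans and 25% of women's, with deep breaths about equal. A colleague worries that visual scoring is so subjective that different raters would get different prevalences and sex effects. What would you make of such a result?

Subjectivity could affect prevalence and the sex difference in different ways. A strict rater will mark fewer bursts than a lenient one, so absolute percentages may shift. However, raters blind to demographics apply their thresholds to both sexes, and errors unrelated to sex generally shrink a difference. Creating a 20-point gap from equal underlying rates of 25% would require false bursts in over a quarter of men's burst-free scans, with none in women's. That is implausible for trained raters viewing repeated tapers that also leave conspicuous bands in the heat maps.

A subtler possibility is that belts record men and women differently because of body shape or chest versus abdominal breathing, which blinding would not remove. Yet bursts are relative changes in depth within a trace, so they are fairly insensitive to belt gain, and the heat maps provide evidence independent of the belt. Similar rates of deep breaths also argue against a large general difference in detectability.

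With roughly 200 people of each sex, the gap is well beyond sampling noise. Even if each person's four scans supplied only one independent observation, it would be about four standard errors.

The result would support a real sex difference, with bursts appearing in about 1.8 times as many of men's scans and no comparable difference in single deep breaths. Other trained raters might obtain somewhat different prevalences but should recover the same pattern. Reporting agreement and the sex effect for each rater would answer the colleague directly.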